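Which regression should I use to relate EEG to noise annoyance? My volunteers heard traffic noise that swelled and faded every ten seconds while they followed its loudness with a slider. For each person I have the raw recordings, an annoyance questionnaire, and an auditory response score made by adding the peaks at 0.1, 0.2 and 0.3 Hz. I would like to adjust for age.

Fix the score before choosing a model. Continuous rating can add the 0.2 and 0.3 Hz peaks, so your regression could relate annoyance to slider use. Keep only 0.1 Hz unless those harmonics persist in runs without rating.

First remove brief, repeating evoked responses, which can mimic an oscillation. Then take trial-averaged log power at 0.1 Hz minus the mean of its two neighboring bins. Run the regression only if scores exceed zero across volunteers and phase coherence across trials beats chance. Sound may leave no reliable response, and any that remains is provisional without no-rating runs.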